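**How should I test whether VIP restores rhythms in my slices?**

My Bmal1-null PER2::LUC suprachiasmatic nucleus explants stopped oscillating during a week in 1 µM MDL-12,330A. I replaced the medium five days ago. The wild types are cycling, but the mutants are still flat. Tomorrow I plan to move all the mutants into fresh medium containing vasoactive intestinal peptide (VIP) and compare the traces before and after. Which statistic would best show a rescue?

**Best answer**

No statistic can show rescue with that design, because adding VIP this way also gives the slices their second washout. Following long MDL-12,330A exposure, Bmal1-null explants commonly stay flat after one change and restart after another, even when wild types bounced back immediately. You could credit VIP for something plain medium would have done.

Randomly split the mutants. Move half into 1.2 mL of warm, inhibitor-free medium with 0.1 mM luciferin and vehicle, and half into the same medium with VIP. Seal the dishes and record at 36 °C for at least a week. Give your wild types and untreated controls matching transfers.

After removing drift, count a slice as rhythmic only if it peaks repeatedly at intervals comparable to its baseline, however irregular. Compare the proportions with Fisher's exact test. If both groups restart equally, you have no evidence of rescue.

This restart pattern rests on limited observations and has no established explanation, so the plain-medium group also checks whether it holds in your hands.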